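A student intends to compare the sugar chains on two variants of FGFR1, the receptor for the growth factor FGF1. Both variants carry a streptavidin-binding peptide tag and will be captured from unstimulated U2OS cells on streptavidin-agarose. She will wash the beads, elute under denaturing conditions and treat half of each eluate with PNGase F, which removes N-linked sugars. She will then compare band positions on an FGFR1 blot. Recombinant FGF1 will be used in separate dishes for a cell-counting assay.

**1. When does using FGF1 with this resin give a misleading result?**

The trouble arises when recombinant FGF1 is added to receptor-loaded streptavidin-agarose and the recovered ligand is taken as a measure of binding. FGF1 attaches strongly to the beads themselves. Denaturing elution releases it together with receptor-bound FGF1, which can make an inactive receptor seem to bind.

**2. Does either of the student's measurements depend on FGF1 recovered from beads?**

Neither does. Her pull-down receives no added ligand, and her readout is the position of the receptor band. The recombinant FGF1 goes only into the dishes used for counting cells, where there is no resin. Whatever makes it stick to beads has no opportunity to affect either result.

**3. How should she proceed?**

She should capture the receptors as planned and run treated and untreated samples side by side. A shift toward lower apparent mass after PNGase F indicates that N-linked sugars were removed. She should keep streptavidin-agarose for the capture and FGF1 for the cell-counting assay.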